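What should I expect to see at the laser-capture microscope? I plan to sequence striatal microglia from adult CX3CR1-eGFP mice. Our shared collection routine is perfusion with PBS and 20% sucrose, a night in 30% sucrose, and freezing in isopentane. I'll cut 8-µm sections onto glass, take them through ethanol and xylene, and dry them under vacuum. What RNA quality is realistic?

You are sending a soluble marker through baths that seem likely to remove it. Such losses are easily overestimated, particularly when the marker is plentiful and only some has to remain. Pharmacologists meet this with pigmented rat eyes, where a brief formalin bath removes surprisingly little of certain drugs, for reasons not established.

Here the marker is eGFP and the baths are solvents. If you predicted blank slides and added paraformaldehyde, you would give up RNA yield and integrity unnecessarily.

Expect identifiable green cells, with an RNA integrity number above 8 within reach despite the overnight soak. Bright soluble eGFP needs no aldehyde in sucrose-preserved brain. That is a particular fact about this preparation, since plain fresh-frozen tissue is usually dim. Sucrose may reduce freezing damage and leakage, but this is unproven.

Keep your routine, using 20 ml of each perfusate and freezing at −40 °C. Move slides straight from the freezer into 70% ethanol, dry for at least an hour after xylene, and confirm visibility on your first slide. Capture within three hours of releasing the vacuum.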